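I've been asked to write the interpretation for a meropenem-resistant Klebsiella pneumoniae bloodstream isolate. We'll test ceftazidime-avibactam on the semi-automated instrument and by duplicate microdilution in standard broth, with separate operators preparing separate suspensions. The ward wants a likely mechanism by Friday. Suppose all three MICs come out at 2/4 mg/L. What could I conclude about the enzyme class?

A setup error is the obvious fear, but independent preparations agreeing would put that to rest.

What isn't independent is the kind of medium. Replication catches random slips, while a shortage common to every well can suppress the same activity every time.

I'd be tempted to argue that avibactam doesn't inhibit metallo-β-lactamases, so there can't be one. Yet these enzymes use zinc, and both media apparently can offer too little for some producers to look resistant. I might reassure the ward about an isolate making NDM, when its response to treatment is uncertain.

So I could call KPC, OXA-48-like enzymes, or ESBL or AmpC with porin loss likelier, but class B would remain "less likely, not excluded". I'll recommend PCR covering NDM, VIM and IMP before the drug is started. If it's positive, I'll phone the team and mark the MIC unreliable. I won't name zinc as the reason without first showing activity by EDTA-modified carbapenem inactivation, because a broken gene would look the same.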